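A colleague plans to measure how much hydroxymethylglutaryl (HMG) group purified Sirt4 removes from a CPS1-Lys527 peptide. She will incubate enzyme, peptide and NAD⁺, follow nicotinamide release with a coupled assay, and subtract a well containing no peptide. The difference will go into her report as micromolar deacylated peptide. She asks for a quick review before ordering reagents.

The plan needs a direct measurement of deacylated peptide. Although HMG-CPS1 is a good Sirt4 substrate, it gives two to three times as much nicotinamide as the deacylation measured by mass spectrometry. The excess depends on the HMG peptide being present, so her blank cannot subtract it.

She should make three additions:

1. Run LC-MS alongside the coupled assay under identical conditions, quenching aliquots at 0 and 60 minutes with an equal volume of 0.5% trifluoroacetic acid.
2. Quantify the HMG peptide and its product against standards, and confirm that substrate lost equals product formed.
3. Put the acetyl version of the peptide through both assays, where the readouts should agree.

The HMG peptide probably stimulates Sirt4 to hydrolyze NAD⁺ while staying acylated, but that is unproven. Mass spectrometry could instead undercount conversion if substrate and product ionize differently. The acetyl control cannot exclude that bias, which is why she needs standards.

She should add the standards and acetyl peptide to her order, and report the calibrated LC-MS product as deacylation.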